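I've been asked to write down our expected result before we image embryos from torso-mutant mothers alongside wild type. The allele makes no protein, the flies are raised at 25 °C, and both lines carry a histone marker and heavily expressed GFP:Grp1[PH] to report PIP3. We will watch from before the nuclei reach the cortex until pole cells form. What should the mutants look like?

Leftover receptor activity might blur a prediction, but an allele that makes no protein rules that out.

The harder part is predicting what a large pool of reporter does when its usual destination is depleted. It needn't become uniform. Interactions that ordinarily matter little could now decide where it gathers.

For this reporter I have to rely on what is known. Early wild-type embryos have an anterior cap and a posterior band around a dim tip. Embryos without Torso keep two bright poles, and the signal seems to spread. Other phosphoinositides might explain that, as might folded membrane or PIP3 made independently of Torso. If I wrote down "dark poles", we could end up doubting a good stock or deciding that PIP3 had risen.

I'll predict persistent polar brightness overall, with a decrease that appears in the membrane-to-cytoplasm ratios of individual buds. Even that should depend on timing, and wild-type buds have little to lose because Germ cell-less already degrades their Torso. Tentatively, as the evidence is thin, I expect no clear difference 150 seconds before cycle 10 metaphase and lower mutant ratios at metaphase.

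To see it, we'll image end-on every 30 seconds, align on that metaphase, plot the previous 300 seconds, and compare per-embryo means at metaphase by Mann–Whitney test.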